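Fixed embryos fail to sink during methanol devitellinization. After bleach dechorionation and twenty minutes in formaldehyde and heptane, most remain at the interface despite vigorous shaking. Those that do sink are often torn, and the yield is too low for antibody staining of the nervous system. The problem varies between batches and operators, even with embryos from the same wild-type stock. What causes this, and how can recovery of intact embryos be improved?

The most likely cause is incomplete dechorionation, especially when results vary between operators. Leftover chorion hinders fixation and stops the vitelline membrane from splitting, so embryos stay at the interface and the underfixed ones tear. Use freshly diluted bleach, about 3% hypochlorite, for two to three minutes with swirling, and judge the endpoint under a dissecting microscope. The dorsal appendages should be gone and the embryos shiny. Rinse thoroughly with water and blot the mesh, as residual bleach damages them.

Next is poor mixing during fixation. Formaldehyde reaches the embryo through the heptane, so the phases must keep mixing. Use equal volumes of heptane and fresh 4% formaldehyde in PBS, shaken briskly for 20 to 25 minutes in a glass vial, with no more than a single layer of embryos at the interface. Much longer fixation can make the membranes harder to remove.

The third cause is water carried into the methanol, which weakens the shock that bursts the membrane. Remove all of the lower aqueous layer, finishing with a fine tip, and replace the heptane with fresh. Add an equal volume of absolute methanol from a well-sealed bottle, shake hard immediately for 30 to 60 seconds, and let it settle. There must still be two phases, so add heptane if they merge. Collect the embryos that sink, repeat once with fresh methanol, and wash three times in methanol. Further shaking mostly adds fragments.

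To find the faulty step, have two operators split one collection, inspect it after bleaching, and swap half their vials just before removing the fixative. Failure that follows the vial points to bleaching or fixation, while failure that follows the second person points to the methanol step.

Check age too, since stage 17 embryos have cuticle and process and stain poorly. Discard the first lay and aim for 10 to 15 hours at 25°C. For precious batches, skip methanol and peel fixed embryos with a needle on double-sided tape under PBS.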